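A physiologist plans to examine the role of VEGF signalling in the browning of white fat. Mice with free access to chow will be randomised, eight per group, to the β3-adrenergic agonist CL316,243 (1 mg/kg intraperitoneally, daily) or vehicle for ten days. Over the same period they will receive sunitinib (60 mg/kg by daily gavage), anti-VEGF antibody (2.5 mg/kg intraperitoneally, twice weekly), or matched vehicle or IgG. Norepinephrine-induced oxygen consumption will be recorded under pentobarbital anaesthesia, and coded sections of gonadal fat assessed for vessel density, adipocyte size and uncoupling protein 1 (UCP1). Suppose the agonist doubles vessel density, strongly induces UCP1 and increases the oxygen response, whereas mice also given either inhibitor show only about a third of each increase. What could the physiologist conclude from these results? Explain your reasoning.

If this led me to a wrong conclusion, I would first suspect something the vehicle and IgG groups cannot reproduce, namely the inhibitors changing food intake or body composition. Sunitinib at 60 mg/kg could reduce appetite, and underfeeding can dampen thermogenesis. But that would have to erase two thirds of the vascular, UCP1 and oxygen responses under both treatments. I would not expect ten days of antibody to cause such underfeeding, and the agonist stimulates adipocytes directly, bypassing any fall in sympathetic drive. Weights and intake are worth recording, but this explanation seems unlikely.

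I also wonder about sunitinib's other targets, including PDGF receptors. The selective antibody gives the same reduction, however, so I don't need them to explain the result.

I would therefore conclude that VEGF signalling is required for the full angiogenic and browning response of gonadal fat to β3 stimulation, and for the full gain in thermogenic capacity, with blockade removing about two thirds of each. The remainder could reflect incomplete inhibition or VEGF-independent routes. The results fit vessels supporting beige cell recruitment, although systemic blockade does not identify the responding cell, and the whole-body oxygen response includes classical brown fat.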